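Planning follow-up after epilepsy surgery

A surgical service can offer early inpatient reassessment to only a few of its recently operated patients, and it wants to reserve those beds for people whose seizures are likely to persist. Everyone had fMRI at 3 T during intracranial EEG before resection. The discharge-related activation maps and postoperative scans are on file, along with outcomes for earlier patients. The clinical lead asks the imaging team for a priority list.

Before listing anyone because their strongest peak was left behind, look for any other significant cluster that was removed. A spared peak points to failure only when the resection missed every cluster. Patients who lost a weaker cluster often do well, possibly because electrodes suppress signal for about 1.75 cm around each contact and make the important region look secondary. Merging partial matches with clear ones can leave roughly a third of failure predictions wrong, which would misdirect scarce beds.

To build the list, threshold each discharge type's positive response at z > 3.1 with cluster P < 0.01. Call the two highest cluster peaks z1 and z2. Retain maps of at least medium confidence, defined by 0.0813·z1 + 0.6135·(z1 − z2) > 1. High confidence is defined by 0.025·z1 + 0.080·(z1 − z2) > 0.302. Expect to discard about half.

Then overlay the coregistered cavity.

| Finding | Category | Use |
|---|---|---|
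| No significant cluster was removed. | Fully discordant | Raise priority. |
| The top cluster was wholly spared, but another was removed. | Partially discordant | Make no prediction. |
| The top peak is outside but within 2 cm, and its cluster overlaps. | Partially concordant | Make no prediction. |
| The top peak is inside. | Fully concordant | Continue usual care, since failure remains common. |

Rank patients with partial maps on clinical grounds, as these maps are not established as favourable either. Before finalising the list, vary the threshold to see which labels hold, inspect whether removed secondary clusters adjoin electrodes, and read all of a patient's confident maps for a second focus.

Support for this rule is limited, and centres report mixed findings. Check it first on earlier patients followed for at least a year. Apply Fisher's exact test to the two full categories against Engel I–II versus III–IV, show each partial category separately, and merge them only as a sensitivity analysis.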